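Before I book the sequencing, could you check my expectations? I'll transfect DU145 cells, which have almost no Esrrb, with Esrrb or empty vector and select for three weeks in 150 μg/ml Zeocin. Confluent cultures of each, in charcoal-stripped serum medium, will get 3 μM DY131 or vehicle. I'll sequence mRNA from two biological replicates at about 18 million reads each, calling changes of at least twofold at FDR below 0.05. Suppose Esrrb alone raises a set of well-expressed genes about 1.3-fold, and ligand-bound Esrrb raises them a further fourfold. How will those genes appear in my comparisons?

They should look like ligand-dependent Esrrb targets. They'll be missing from your list for Esrrb versus empty vector in vehicle, up about fourfold for DY131 versus vehicle in Esrrb cells, and up about 5.2-fold for treated Esrrb cells versus either vector group.

The 1.3-fold rise is well below your twofold cutoff, so it fails however good its FDR is, although you may see the small shift in the normalised counts. Fourfold is two log2 units, and for well-expressed genes at 18 million reads, two reasonably consistent cell-line replicates should detect that comfortably. Multiplying 1.3 by four gives the 5.2.

Could DY131 be moving genes through another target, such as Esrrg, or through stress? To mislead you, that would have to pass for an Esrrb effect, but your vector cells get the same selection and the same 3 μM dose. Anything independent of Esrrb should show up there too, whereas the genes you describe should stay essentially flat in cells with almost no receptor. Your four groups already cover it, so go ahead and book.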